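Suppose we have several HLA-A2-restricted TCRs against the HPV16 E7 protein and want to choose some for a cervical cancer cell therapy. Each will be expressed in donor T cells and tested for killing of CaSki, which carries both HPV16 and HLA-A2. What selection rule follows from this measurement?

The usual rule rejects every nonkiller, but it blames the receptor for an outcome that also depends on the target. In hepatitis B, a TCR against the S172 epitope can miss antigen-positive HepG2.2.15 and still kill infected HLA-A2 HepaRG. One miss therefore need not imply others, which is reason to check in HPV. Separating receptor from target requires holding the first fixed while changing the second. So try CaSki beside an unrelated HLA-A2 line strongly expressing full-length E7, with its E7-free counterpart, and advance receptors that specifically recognize either target.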